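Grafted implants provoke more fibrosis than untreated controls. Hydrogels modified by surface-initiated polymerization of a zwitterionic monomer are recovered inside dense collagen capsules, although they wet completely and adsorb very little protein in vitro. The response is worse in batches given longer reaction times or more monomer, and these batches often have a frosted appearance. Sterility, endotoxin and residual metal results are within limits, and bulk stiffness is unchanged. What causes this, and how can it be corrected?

The likeliest cause is an overgrown graft that has roughened the surface. A thick zwitterionic layer swells strongly but is anchored to the gel, so it can buckle into wrinkles or creases that scatter light and look frosted. Macrophages can respond to that topography despite low protein adsorption, and wetting and bulk stiffness tests will miss it.

Next most likely is a fragile layer that cracks and sheds fragments. Polymerization within the gel could also create a stiff or phase-separated skin.

To distinguish these, examine a reaction time series fully hydrated in PBS, using optical profilometry, confocal microscopy or liquid AFM, since drying creates its own wrinkles. Ridges indicate buckling, particles released by gentle rubbing indicate shedding, and a labelled cross-section with surface indentation reveals a skin. Check existing histology for giant cells around folds or debris.

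The correction for all three starts with less grafting. For ATRP, add sacrificial initiator to limit chains to about ten repeat units, estimated as conversion × [monomer]/[free initiator], for example using 500 mM monomer and 50 mM 2-hydroxyethyl 2-bromoisobutyrate. Extra Cu(II) also helps control growth. Otherwise, try a half and a quarter of the shortest time that gives frosting, or reduce the monomer. If grafting runs deep, shorten the initiator attachment step.

So short a brush may barely change the contact angle, so confirm it chemically, for example by XPS. Require wet clarity and roughness no greater than untreated gel before implanting alongside initiator-only and untreated controls, since wetting and protein resistance cannot reliably predict fibrosis. If no condition gives a smooth graft, attach preformed polymer of defined length instead.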